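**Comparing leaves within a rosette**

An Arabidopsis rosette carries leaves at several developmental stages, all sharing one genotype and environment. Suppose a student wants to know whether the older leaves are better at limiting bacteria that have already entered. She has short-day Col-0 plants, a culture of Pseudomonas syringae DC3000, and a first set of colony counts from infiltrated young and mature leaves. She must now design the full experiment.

Include an existing coronatine-deficient (cor−) strain alongside its wild-type parent, and base the main comparison on the mutant. Wild-type DC3000 can reach the same population in leaves of unequal resistance. The probable cause is coronatine, which stimulates jasmonate signaling and suppresses salicylic acid (SA) defenses. This happens within the tissue, so bypassing stomata with a syringe does not prevent it.

1. Run a pilot with both strains. Laboratories have obtained mixed results, so check the effect locally and adjust replication to its size.
2. Select both ages from the same five- to seven-week-old, short-day plants, beyond leaf ten. Young leaves should be dividing over more than half their area, which a cyclin B1 reporter can show. Leaves that are only expanding are intermediate. Mature leaves should be full-sized and not senescent.
3. Infiltrate each strain at OD600 0.0002 in 10 mM MgCl₂, and verify that day-zero counts match.
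4. At 48 hours, take eight samples per age and strain, pooling four discs from separate leaves in each. Grind, dilute and plate them. Perform three independent experiments.
5. For each strain, calculate D = mean log₁₀ CFU/cm² (young) − mean log₁₀ CFU/cm² (mature), with a confidence interval. Test the age × strain interaction.
6. As an independent check, spray other plants with water or 50 µM benzothiadiazole, an SA analogue, and measure PR1 expression after 24 hours. Expect stronger induction in mature leaves.

When D is positive for cor− and near zero for wild type, mature leaves possess additional resistance that wild type overcomes. Equal wild-type counts alone establish only equal growth of that strain, although they remain the right measure if susceptibility to it is the question. Be cautious about mechanism, since the age difference can persist without NPR1 and cannot be assigned wholly to NPR1-dependent SA signaling.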